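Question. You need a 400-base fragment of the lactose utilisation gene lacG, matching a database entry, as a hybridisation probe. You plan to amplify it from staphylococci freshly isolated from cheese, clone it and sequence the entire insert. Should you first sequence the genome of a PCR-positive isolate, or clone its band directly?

Model answer. Copying errors need not worry us, because the whole insert will be read.

The plan does draw both its result and its verification from one reaction, so they could agree while concealing where the material came from. In isolates from mixed samples, template far below one copy per genome can give correctly sequenced bands through five colony passages. Claiming carriage would therefore require qPCR or a genome sequence.

For that error to matter, however, some conclusion must depend on which organism owns the gene. Here only a probe is wanted, and DNA of the right sequence hybridises identically whether it began in the isolate or as a trace from the cheese. Clone the band directly, and keep a clone whose insert matches the entry.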